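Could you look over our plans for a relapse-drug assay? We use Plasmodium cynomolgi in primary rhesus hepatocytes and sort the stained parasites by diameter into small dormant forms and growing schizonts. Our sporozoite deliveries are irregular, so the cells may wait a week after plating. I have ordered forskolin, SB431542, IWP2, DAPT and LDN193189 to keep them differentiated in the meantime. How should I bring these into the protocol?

Each parasite in your images has entered a cell, survived there and grown to some extent. Counts reflect the first two events and diameter reflects the third. Medium can alter any of them while the hepatocytes still look excellent.

With P. falciparum in human cells, your five compounds together maintain differentiation but give poor schizont numbers and size, although IWP2, SB431542 and DAPT are each beneficial alone. That may not transfer to your species, but stunted schizonts would be especially troublesome because you could mistake them for dormant forms.

Begin with serum-free Williams' E plus B27, and give each compound its own wells. Include the complete recipe alongside them, using cells from one animal and a single delivery of sporozoites. Feed daily from the day after plating and continue after inoculation. Record small-form counts, schizont counts, diameters and host nuclei separately, late enough for the two populations to separate.

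After at least three independent infections, choose by the parasite endpoint you need. Use a combination only if it surpasses both the unsupplemented B27 medium and its strongest member.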